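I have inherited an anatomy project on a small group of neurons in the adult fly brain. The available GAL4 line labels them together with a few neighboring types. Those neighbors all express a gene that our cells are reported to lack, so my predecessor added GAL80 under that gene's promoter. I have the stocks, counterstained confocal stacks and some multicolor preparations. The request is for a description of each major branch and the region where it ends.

It would be easy to subtract the neighbors on paper and call every visible fiber ours. But repression can work in one group and fail throughout another, probably because GAL80 and GAL4 levels differ among cells. I could end up describing a neuron assembled from several types. There is no general failure rate to lean on, and multicolor labeling does not guarantee an isolated target cell. Establishing which cells are labeled matters most.

1. I will put every cell type of the parent driver on my annotation sheet. A type gets removed only after counterstained brains show that it lacks my reporter.

2. I will inventory the labeled somata in each brain, using position and a positive identity marker. Absence of the neighbors' gene product is a poor test, since a target cell might express it weakly.

3. I will trace the unwanted cells first, following their known single-cell anatomy. Fine fibers are sometimes invisible, so a missing characteristic branch will not persuade me that its cell type is absent.

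4. I will assign the remaining branches provisionally to our neurons. Overlaps that I cannot separate will stay unassigned.

5. I will confirm the arbor with independent, narrower drivers. Endpoints need particular care, because mixed labeling can make a fiber appear to enter a region that it only approaches. Specific split-GAL4 lines can be weak, so I should have a bright cytosolic reporter such as 20xUAS-6xGFP ready. These lines get their own soma inventory, since they may miss some target cells or include others.

This reasoning holds only if the unwanted cells have known, distinguishable arbors. Where labeled types share a tract, I need cleaner labeling to settle ownership. Where our cells are verifiably labeled alone, I can simply trace them. If we later run trans-Tango, the extra cells would contribute partners too, so I will put most trust in partners that recur across independent drivers.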